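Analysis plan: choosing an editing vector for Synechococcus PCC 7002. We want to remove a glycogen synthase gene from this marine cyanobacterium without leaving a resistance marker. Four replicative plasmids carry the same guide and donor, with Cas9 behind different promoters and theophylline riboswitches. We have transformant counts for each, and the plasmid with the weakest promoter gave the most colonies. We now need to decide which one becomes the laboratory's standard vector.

Transformant counts will not decide the choice. They reward low leak, but a plasmid that barely makes Cas9 also scores well and then fails to edit a cell with several chromosome copies.

We will include a strong promoter paired with a tight switch: Ptrc, its 5′ untranslated region, the constant region, riboswitch B and untagged Cas9. In Synechocystis, this arrangement works, whereas PconII designs reportedly edit poorly and riboswitch C is both weak and leaky. That evidence is limited and comes from another host, so we will test every candidate here beside a control lacking Cas9 expression.

Three fresh, uninduced transformants per plasmid will be suspended separately to an OD730 of 0.2. Fivefold dilutions will be plated with and without 0.25 mM theophylline, and green survivors will be screened for loss of the wild-type allele.

Among plasmids that transform well, we will rank by:

Yield = fraction surviving induction × fraction of survivors edited.

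Before adopting nickel curing through PnrsB and LVA-tagged MazF, we will check whether our host can regulate that promoter.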